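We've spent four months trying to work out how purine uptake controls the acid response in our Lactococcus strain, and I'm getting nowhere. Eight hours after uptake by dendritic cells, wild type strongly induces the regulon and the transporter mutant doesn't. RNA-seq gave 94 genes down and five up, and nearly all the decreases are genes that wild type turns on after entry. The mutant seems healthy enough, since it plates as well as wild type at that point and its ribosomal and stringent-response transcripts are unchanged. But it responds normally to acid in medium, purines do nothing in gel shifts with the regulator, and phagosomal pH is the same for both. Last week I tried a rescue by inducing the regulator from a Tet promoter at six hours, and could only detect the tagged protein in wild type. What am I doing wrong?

Your failed rescue may be the answer: the mutant probably can't make much new RNA or protein inside dendritic cells. It misses both the entry response and an unrelated Tet promoter, which suggests purine starvation rather than specific control of the acid regulon. Plating only shows that cells recover on rich medium. Ribosomal and stringent-response transcripts can look normal in quiescent cells, because RNA-seq measures relative abundance rather than synthesis.

I'd pause the gel shifts and do these in order:

1. Induce the Tet construct in both strains in medium. If the mutant fails there, sequence or rebuild it.
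2. Induce an unrelated fluorescent Tet reporter in both strains, in separate wells at entry and at six hours, with vehicle controls. Two hours later, score the responding fraction using an independent bacterial stain, and plate in parallel. An early response shows that inducer reaches the mutant, so losing it while still viable indicates quiescence. If wild type doesn't respond, the test is uninformative. Check independently by labeling nascent bacterial protein, with cycloheximide suppressing host translation.
3. Repeat the acid challenge and Tet induction after several hours in purine-limited defined medium. Then add a purine source the mutant can still import. Losing and regaining both responses would strongly support starvation.
4. Complement the transporter and confirm that intracellular induction returns. Rescue implicates purine shortage but doesn't establish a regulatory link.

If the unrelated reporter induces normally at both times, a specific mechanism is back in play, and I'd check regulator stability first. If only the mutant's late response fails, your finding is that purine uptake sustains gene expression after phagocytosis, which also explains your negative results.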